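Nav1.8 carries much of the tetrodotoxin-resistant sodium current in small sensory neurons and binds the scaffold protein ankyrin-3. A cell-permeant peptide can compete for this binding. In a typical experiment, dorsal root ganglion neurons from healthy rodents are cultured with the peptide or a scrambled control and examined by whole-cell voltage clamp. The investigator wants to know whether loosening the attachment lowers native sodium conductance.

Sensitize the neurons before recording, because an active peptide looks inert at rest. Protein kinase A probably sends extra channels to the surface, where ankyrin protects them from endocytosis. Resting cells offer little for the peptide to remove, however many you patch.

Give a nontoxic dose of peptide 24 hours ahead. Immediately before recording each coverslip, apply 250 µM 8-Br-cAMP for 30 minutes at 37°C. Keep recording windows short and equal, and include smaller unstimulated groups.

Patch neurons under 30 µm in sodium-isolating solutions with 500 nM tetrodotoxin, stepping from a −70 mV hold to voltages between −60 and +60 mV. Divide peak current density by the driving force, Vtest − Vrev, to obtain conductance.

First confirm that stimulation raised conductance in scrambled controls, since otherwise a negative result says little. Then compare the stimulated groups, adjusting for culture. An active peptide may remove a third or so of the conductance. The evidence is limited, so pilot both states in your own cultures.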